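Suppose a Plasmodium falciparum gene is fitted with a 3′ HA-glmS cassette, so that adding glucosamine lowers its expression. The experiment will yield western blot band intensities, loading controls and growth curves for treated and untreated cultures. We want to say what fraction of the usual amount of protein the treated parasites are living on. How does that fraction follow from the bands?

Put the untagged parent on the blot, and probe with an antibody against the native protein. The need follows from what each band represents.

Let P be the parent's tubulin-normalised signal. Inserting the cassette multiplies it by some factor b, giving the untreated tagged signal U = bP. Glucosamine leaves a fraction f, giving the treated signal T = fbP. The quantity we want is therefore:

T/P = (U/P) × (T/U) = b × f.

Anti-HA detects only T and U, and b cancels from their ratio. Reading f as the fraction of normal thus assumes that b is one. At pfut, b exceeds two, so an f near one third leaves roughly three quarters of normal. The spread of b across other loci is not established, so it has to be measured.

Obtain P, U and T at matched stages, add a treated parent to check for effects of glucosamine itself, and monitor growth in all four for three cycles. Report b, f and bf. If bf is near one, deplete further before judging the gene's importance.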